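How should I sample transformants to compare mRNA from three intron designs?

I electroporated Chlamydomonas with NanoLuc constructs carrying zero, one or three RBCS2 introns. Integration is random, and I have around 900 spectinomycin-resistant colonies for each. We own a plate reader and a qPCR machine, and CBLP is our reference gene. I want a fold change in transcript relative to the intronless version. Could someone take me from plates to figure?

The decision that matters most is to screen for expression before making RNA. Anywhere from under 5% to about 80% of resistant colonies may express. At the low end, a scraped pool can contain so little transcript that background pushes every ratio toward one, even when luciferase differs clearly. A larger pool is just as diluted.

1. Pick about 160 colonies at random per construct, keeping numbers equal. Grow them for three days in 96-well plates with 200 µL TAP per well.
2. Read luciferase, subtract the untransformed parent's reading, and divide by chlorophyll fluorescence (440 nm excitation, 680 nm emission). Note the fraction above background, f.
3. If roughly a third or fewer express, keep the best five per construct. You need about 5/f colonies on average to find five positives, so 2% means about 250. If the weakest construct falls short, enlarge all three screens equally. If most clones of all three express, ordinary pooling may do.
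4. Grow the chosen clones separately and assay them again, since expression can fade quickly.
5. Combine equal cell numbers and make DNase-treated RNA. Each pool counts as one biological sample, so repeat with independent transformations, or extract clones individually to see their spread.
6. Calculate ΔCq = Cq(NanoLuc) − Cq(CBLP), then ΔΔCq = ΔCq(test) − ΔCq(intronless). Plot 2^(−ΔΔCq).
7. Scrape together each construct's leftover colonies, grow them overnight and read luciferase for an unselected comparison.

Show the fold change, f and unselected activity side by side. State that the fold change compares top expressers and is not a population average. The screen also misses clones making RNA without working protein.

The evidence is slim, dilution is only the likely explanation, and results vary among labs, so treat 160 and five as starting values. Verify that your signal is well clear of parental and no-reverse-transcriptase controls and that mRNA tracks activity in the same cultures.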